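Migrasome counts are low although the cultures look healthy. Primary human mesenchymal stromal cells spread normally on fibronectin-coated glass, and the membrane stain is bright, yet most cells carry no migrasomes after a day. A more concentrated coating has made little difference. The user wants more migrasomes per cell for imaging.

The likely cause is a surface selected for motility. These cells need not travel to make migrasomes, as local edge retraction also produces them, and firm fibre attachment probably matters more.

Replace the fibronectin with poly-L-lysine at 5 µg/cm² and keep fixation at 24 hours. Include stationary cells when counting. Laminins and collagen IV are unlikely to match it, and waiting longer lets migrasomes detach. This remedy has only modest support, from marrow-derived cells, so verify that the median count exceeds that on fibronectin in three independent repeats.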